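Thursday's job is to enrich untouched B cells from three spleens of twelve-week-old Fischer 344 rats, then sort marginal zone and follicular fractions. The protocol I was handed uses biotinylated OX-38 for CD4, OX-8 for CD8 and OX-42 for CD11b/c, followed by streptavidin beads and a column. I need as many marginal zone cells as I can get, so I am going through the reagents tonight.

OX-38 has to go. Rats differ from mice in having CD4 on most marginal zone B cells, nearly half of which stain like T cells. I could leave half my target population, or more, on the column while follicular cells pass through.

I will substitute anti-TCRαβ and screen each remaining antibody against both subsets in unseparated spleen, dropping any that binds them. That predicted loss rests only on staining, so I will also count IgM-high, IgD-low cells before and after the column. Their output-to-input ratio should be close to the follicular one.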